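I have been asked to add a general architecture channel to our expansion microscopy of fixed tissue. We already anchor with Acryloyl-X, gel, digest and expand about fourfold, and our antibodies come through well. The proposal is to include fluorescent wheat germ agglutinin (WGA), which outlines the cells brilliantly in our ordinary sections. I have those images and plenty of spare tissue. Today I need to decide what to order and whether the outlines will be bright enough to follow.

Neither those images nor our antibodies predict the answer. Acryloyl-X attaches to amines, and WGA has few lysines, so much of it apparently washes out. I will therefore start with biotinylated WGA, wash, and bind acrylamide-modified streptavidin before gelation. The streptavidin copolymerizes, holding the pattern even if the lectin leaves. After anchoring, gelling, digesting and removing the protease, I will add a biotin-coupled fluorophore, wash and expand. Experience differs between labs, so I will check this beside direct WGA and a section without WGA, and judge brightness only after expansion.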